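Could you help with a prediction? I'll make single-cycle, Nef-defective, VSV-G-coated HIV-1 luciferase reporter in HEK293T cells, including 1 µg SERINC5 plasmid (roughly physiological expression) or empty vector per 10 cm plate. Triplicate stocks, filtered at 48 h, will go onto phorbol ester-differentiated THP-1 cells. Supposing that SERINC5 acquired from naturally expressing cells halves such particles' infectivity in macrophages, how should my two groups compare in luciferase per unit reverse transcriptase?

If this gave me a misleading answer with a healthy vector control, I would look first at the producer cells. Plasmid-expressed SERINC5 might load particles more heavily than natural expression does, or disturb their assembly, and empty vector would reveal neither. To change my prediction, though, it would need to cause extra damage approaching the twofold effect itself. That is plausible with heavy overexpression, but this dose is roughly physiological, and the protein enters particles by the same route, from the membrane where they bud. Transfection varies between cells, so I would allow some drift in magnitude. Dividing by reverse transcriptase should absorb modest differences in particle yield.

I also wonder whether VSV-G could hide the effect, since it largely escapes the classical SERINC5 entry block. But the supposed halving already applies to these pseudotyped particles in macrophages, and differentiated THP-1 cells are a reasonable model for those. There is no Nef to exclude SERINC5, and HEK293T cells make little of their own, so the contrast between stocks should hold.

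I would therefore expect the SERINC5 stocks to give about half the luciferase per unit reverse transcriptase of the empty-vector stocks, with infections kept in the linear range.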